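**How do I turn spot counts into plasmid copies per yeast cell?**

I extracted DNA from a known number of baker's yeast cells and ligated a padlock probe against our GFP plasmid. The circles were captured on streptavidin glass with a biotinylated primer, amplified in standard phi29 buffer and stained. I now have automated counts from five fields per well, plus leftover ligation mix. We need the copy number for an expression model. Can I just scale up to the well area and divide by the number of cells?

Rerun your leftover circles with 15% PEG 4000 in the amplification mix before calculating anything. On streptavidin glass, standard buffer produces diffuse, misshapen products with more than one intensity maximum. Your software will drop the faint ones and break up others, so your copy number would probably be too low. PEG brings you close to a single bright, round spot for every captured circle. Compaction oligos would leave you far short of that.

Bind the primed circles to fresh wells for two hours at 37 °C in capture buffer, which is 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20. Don't dry the sample down. Keep whatever fails to bind, and wash twice.

Give each well a mixture of 27.75 µl water, 15 µl 50% PEG 4000, 5 µl 10× phi29 buffer, 1.25 µl 10 mM dNTPs and 1 µl phi29 polymerase at 10 U/µl. Seal it, keep it humid at 37 °C for two hours, and wash twice again.

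Label with 100 nM detection oligo in capture buffer plus 10% dextran sulfate for ten minutes at 37 °C. After washing, photograph three or more fields at 20×. Then calculate as follows:

Total spots = mean spots per field × well area / field area.

Copies per cell = total spots / (capture fraction × ligation efficiency × DNA recovery × cell equivalents loaded).

Get the capture fraction, usually around half, from digital PCR across the ligation junction on input and unbound circles. Total spots should nearly equal input minus unbound. Ligation and extraction need their own known standards, since PEG cannot repair those losses.

Finally, confirm that serial dilutions give a log-log slope near one, staying around 1 fM to 10 pM so spots remain separate. Support for exactly 15% is limited to one slide type, so try 0, 10, 15 and 20% on yours and pick the most numerous, brightest, roundest spots.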